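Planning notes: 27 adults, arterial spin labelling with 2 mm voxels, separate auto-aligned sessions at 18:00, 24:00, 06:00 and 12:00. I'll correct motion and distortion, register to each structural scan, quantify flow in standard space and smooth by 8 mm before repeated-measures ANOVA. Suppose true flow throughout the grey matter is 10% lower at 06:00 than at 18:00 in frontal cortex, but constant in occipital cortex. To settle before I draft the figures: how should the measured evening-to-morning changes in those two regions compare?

Let's start with what arterial spin labelling assumes: adult brain tissue, fairly predictable blood T1, and label that arrives before readout. Our participants fit those assumptions, and each serves as their own reference.

Could the conversion from signal to flow drift overnight? Haematocrit, labelling efficiency and arrival time can all vary a little. However, the first two act largely on both regions together, and erasing our contrast would take a regional bias approaching 10%. With a normal adult post-labelling delay, that is unlikely. Automatic alignment and structural registration also keep the sampled tissue comparable between sessions.

Next we consider the 8 mm smoothing, which mixes cortex with white matter and cerebrospinal fluid. Fluid contributes essentially no flow, so it scales both sessions equally. If unchanged white matter supplies roughly 10 to 20% of the signal, our 10% fall becomes about 8 to 9%. Frontal and occipital cortex are much too far apart to blur together, and regional averaging handles the noise of 2 mm voxels.

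We should therefore draft the figures expecting a frontal decrease of close to 10%, perhaps slightly attenuated, and an occipital change near zero. The measured regional contrast should reflect the true one.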